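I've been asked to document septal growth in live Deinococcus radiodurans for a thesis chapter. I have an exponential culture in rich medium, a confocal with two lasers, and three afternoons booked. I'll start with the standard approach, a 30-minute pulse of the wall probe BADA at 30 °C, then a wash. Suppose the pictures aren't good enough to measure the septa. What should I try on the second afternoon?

My instinct would be to turn up the laser. But that presumes the structure contains label merely because it is being built. If a probe is scarcely incorporated somewhere, better detection mostly brightens everything else.

That is what I should expect here. After this pulse, D. radiodurans has a green outer wall and essentially blank septa, even though they grow. Poor access for a bulky dye is one untested explanation. The smaller HADA might behave differently, but I'd have to check it against a membrane stain too. I could spend both remaining sessions hunting a faint signal and end up doubting that septa grow at all.

Better to use the blank region as my marker. I'll give 30 µM BADA for 15 minutes, add 15 µM Nile Red for 15 more to reveal the septa, and wash. I'll image one aliquot immediately and another after a doubling in the incubator, about 130 minutes, since two-laser time-lapse can arrest growth. By then the old septum will lie on the outside of the daughter pair. Using 40–50 newly separated pairs per time, I'll compare that red-only stretch with the starting septum's length. Provided BADA stays put, an increase is my evidence that septum-derived wall grows.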